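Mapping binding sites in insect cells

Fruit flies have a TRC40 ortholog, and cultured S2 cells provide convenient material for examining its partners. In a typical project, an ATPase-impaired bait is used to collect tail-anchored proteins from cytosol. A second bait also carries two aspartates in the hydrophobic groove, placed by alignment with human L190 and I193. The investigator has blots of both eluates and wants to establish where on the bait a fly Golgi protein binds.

Begin with the partner's transmembrane segment. A central histidine warns that the protein may stay on the aspartate bait even if it uses the groove. Human TRC40 with these substitutions loses ordinary clients but retains or enriches certain histidine-bearing golgins, perhaps through its new negative patch. Alternative delivery routes give no such warning, because clients that have them can still be lost.

Two baits therefore cannot settle the meaning of a persistent band. Build a third with lysines at the same positions, and include wild-type and empty-vector controls. Precipitate from ultracentrifuged cytosol with neither detergent nor crosslinker. Express each result as partner signal per bait signal, relative to the trap with an intact groove.

A decline with aspartates supports conventional groove binding. A decline only with lysines points to groove binding that is sensitive to charge. Persistence with both suggests a different association, such as chaperoning.

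The histidine clue comes from a few related human proteins. Check it in flies by substituting that residue and repeating the precipitation.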